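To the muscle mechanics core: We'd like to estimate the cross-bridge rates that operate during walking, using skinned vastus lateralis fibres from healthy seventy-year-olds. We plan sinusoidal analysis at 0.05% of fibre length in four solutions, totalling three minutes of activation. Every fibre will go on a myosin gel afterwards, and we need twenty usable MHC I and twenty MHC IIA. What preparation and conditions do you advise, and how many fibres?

Thanks for the details. Clients often worry about hybrids contaminating the groups, but your gels will pick those out. The larger risk lies in budgeting from a specimen's reputation. Failure rates get passed around without the methods that produced them, so something damaged by one treatment comes to be thought delicate under all.

For you, that specimen is the IIA fibre, said to deteriorate above 15–25°C. Taking this at face value, you could overestimate losses tenfold and use up biopsy needlessly, or settle for a cool bath and rates much slower than those in a walking leg. But the damage probably depends heavily on end attachment and length changes, and your movements are minute.

With the following preparation, both types tolerate three minutes of maximal activation at 37°C, and you should expect to exclude only about 5% of either. We'll fix both ends with dye-marked glutaraldehyde and place fresh T-clips on the fixed regions. We'll set sarcomeres to 2.65 µm, activate once at 15°C, relax and reset the length, then warm over 1–2 minutes in relaxing solution. Your solutions should contain 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol. Fibres that fit poorly or lose over 10% of their tension will be dropped.

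A cautious 12% allowance means testing 23 per type. Since typing comes last and only about 35% will be MHC I, it's the slow fibres that set the total. Please book about 66 mounted fibres at 37°C, with no extra for fast-fibre failure.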